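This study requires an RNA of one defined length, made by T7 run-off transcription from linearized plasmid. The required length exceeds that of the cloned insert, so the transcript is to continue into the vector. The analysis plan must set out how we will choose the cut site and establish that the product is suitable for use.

We will trace the map downstream from the promoter and, if the length allows, cut before the replication origin. Crossing an origin can give a shorter RNA ending inside it, even without an annotated terminator. On a pJET1.2 derivative this is about half of the transcripts, though other vectors may differ.

If we must cross it, we will examine DNase-treated RNA on a denaturing gel. Should a short product map to the origin, we will first try a longer insert or an origin-free template and check that RNA too. We will proceed with a template that gives only run-off.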